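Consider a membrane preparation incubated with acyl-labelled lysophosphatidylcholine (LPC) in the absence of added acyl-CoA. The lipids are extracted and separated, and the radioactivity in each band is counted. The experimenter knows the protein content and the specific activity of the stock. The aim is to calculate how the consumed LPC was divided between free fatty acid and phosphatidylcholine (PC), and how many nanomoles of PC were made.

The enzymes encounter A + E nmol of LPC, where A is added and E is endogenous. Their product split can depend on this total, with a large excess favouring fatty acid. No later arithmetic undoes that shift. Therefore measure E first, by TLC and quantitative gas chromatography, and set A at or slightly below it. The dose dependence is poorly characterised, so check 0.5, 1, 2 and 5 times E.

If both sources mix and react alike, the label spreads over the whole pool, giving an effective specific activity S = stock value × A/(A + E). When A equals E, using the stock value underestimates amounts twofold.

Each hydrolysis frees one chain, so h nmol gives H = hS counts in fatty acid.

Each transacylation combines two chains, so p nmol of PC gives T = 2pS counts. Some of that PC can become diacylglycerol, probably by headgroup exchange, retaining both chains. T must therefore include both bands.

It follows that p ≈ T/(2S), and the share of consumed LPC that was transacylated is 2p/(2p + h) = T/(T + H).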